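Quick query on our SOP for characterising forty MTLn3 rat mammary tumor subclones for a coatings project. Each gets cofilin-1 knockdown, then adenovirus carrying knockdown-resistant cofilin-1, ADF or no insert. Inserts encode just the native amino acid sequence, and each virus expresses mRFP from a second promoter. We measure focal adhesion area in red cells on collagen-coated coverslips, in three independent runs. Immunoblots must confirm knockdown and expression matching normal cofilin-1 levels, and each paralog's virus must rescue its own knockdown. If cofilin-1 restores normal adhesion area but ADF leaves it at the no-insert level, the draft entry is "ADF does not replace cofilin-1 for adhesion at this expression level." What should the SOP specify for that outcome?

The comparison turns on how much severing protein each cell ends up with. Knockdown removes most of one normal complement of cofilin-1, and either virus puts roughly one complement back, on top of whatever ADF the subclone already makes. Since matching that level is an acceptance requirement, we can't readily blame a failure on too little protein. A severalfold excess of ADF might behave differently, but the entry makes no claim about that.

Could we be supplying enough protein in a useless form? A fluorescent fusion would more than double the mass of these roughly 19 kDa proteins and could disturb actin binding, but ours have native sequences, with mRFP made separately. The ADF virus must also rescue ADF knockdown, so we know its product works. If more of it sits phosphorylated, or it responds differently to local pH, that would explain the failure to substitute without making the finding wrong.

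The blot averages over a dish while we measure red cells, and two promoters needn't track perfectly. For that to erase a rescue, though, most red cells would have to carry little ADF, which is hard to square with the same virus rescuing its own knockdown. Viral load and mRFP effects are covered by the empty vector, and restoration by resistant cofilin-1 answers the off-target worry. Adhesions turn over in tens of minutes, against a day or more for expression, so they have ample time to respond.

With forty subclones and three runs each, we could miss a slight partial effect somewhere. However, the stated outcome separates the paralogs by the entire knockdown defect, and a slight effect would still fall well short of replacement.

We should keep the entry as drafted for each subclone that passes the stated checks and shows this outcome: "ADF does not replace cofilin-1 for adhesion at this expression level." We can be confident in that reading of adhesion area on collagen, and the SOP needs no additional control.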